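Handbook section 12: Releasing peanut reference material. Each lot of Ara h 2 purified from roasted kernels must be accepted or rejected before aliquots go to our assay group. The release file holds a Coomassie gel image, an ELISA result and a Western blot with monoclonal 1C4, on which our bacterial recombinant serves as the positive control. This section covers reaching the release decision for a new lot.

1. Heat the lot in SDS sample buffer with 75 mM DTT at 95 °C for 10 minutes, because 1C4 can miss unreduced natural Ara h 2 entirely. Neither its disulfides nor a good ELISA justifies omitting DTT.
2. Load 2 µg, with a DTT-free portion several lanes away. The evidence is only qualitative, so this checks the behavior locally.
3. Judge blot conditions by the natural protein, because the recombinant appears either way.
4. Base the identity decision on reduced bands near 16–18 kDa. Rejecting a lot for a blank unreduced lane could waste good material.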